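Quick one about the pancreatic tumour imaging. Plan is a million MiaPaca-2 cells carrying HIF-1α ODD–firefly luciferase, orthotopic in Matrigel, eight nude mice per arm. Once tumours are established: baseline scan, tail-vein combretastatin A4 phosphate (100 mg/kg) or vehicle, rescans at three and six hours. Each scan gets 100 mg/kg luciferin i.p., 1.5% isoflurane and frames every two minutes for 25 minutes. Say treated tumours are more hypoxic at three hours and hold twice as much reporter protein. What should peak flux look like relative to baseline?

Light output depends on the amount of luciferase and on its supply of luciferin, oxygen and ATP. Doubling the protein doubles the flux only if those supplies hold, and combretastatin causes hypoxia by shutting the vessels that provide them.

A 20 g mouse receives 2 mg of luciferin, about 7 µmol, or roughly 0.3 mM if evenly distributed. Intracellular levels are lower and generally do not saturate the enzyme, so light roughly follows delivery. At 100 mg/kg, combretastatin plausibly cuts tumour perfusion by 70–90% within a few hours. Diffusion from the surviving rim or peritoneal fluid covers only about a millimetre or less in 25 minutes, so it cannot supply the core of an established tumour. The cells with the most reporter will receive the least substrate.

Oxygen and ATP depletion add to the loss. Luciferase tolerates moderate hypoxia, but dims in nearly anoxic, ischaemic tissue. Merely halving light output per enzyme would cancel the reporter gain. A fall to roughly 10–30% is plausible, giving 0.2–0.6 times baseline after the doubling.

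Peak flux at three hours should therefore most likely fall, to roughly half of baseline or less, while vehicle tumours stay near baseline. The curve should also rise more slowly and may not peak within 25 minutes. Partial recovery at six hours is possible, but would mix returning delivery with reporter accumulation. The drop must not be read as reduced hypoxia. Use matched tumours expressing constitutive firefly luciferase to gauge the supply effect, and confirm with reporter immunoblots or lysate assays with excess substrate.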